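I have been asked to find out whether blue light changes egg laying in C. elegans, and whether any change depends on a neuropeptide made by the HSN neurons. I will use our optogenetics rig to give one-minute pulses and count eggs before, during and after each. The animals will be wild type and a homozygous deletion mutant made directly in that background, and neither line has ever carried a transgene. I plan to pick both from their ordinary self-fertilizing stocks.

Blue light, HSNs and a mutant comparison make me think about whether I need crosses. They are called for when HSNs are driven with an integrated channelrhodopsin such as wzIs30. By informal bench observation, some animals with two copies develop abnormal HSNs while those with one look normal, so a developmental defect could be read as a signaling defect.

My lines have never carried a transgene, though. There is no opsin construct to overexpress and no insertion site with a linked recessive mutation, so neither proposed cause can operate. The rig is just a lamp here, and I am measuring the worms' own response to it. The deletion being homozygous is what I want, since that is how I remove the peptide.

The ordinary design is right. I will grow both stocks at 20°C, pick late L4 hermaphrodites and assay them 24 hours later, with unilluminated animals providing the baseline. I will take the worms straight from the selfing stocks and compare the light-induced change in laying between the two genotypes.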